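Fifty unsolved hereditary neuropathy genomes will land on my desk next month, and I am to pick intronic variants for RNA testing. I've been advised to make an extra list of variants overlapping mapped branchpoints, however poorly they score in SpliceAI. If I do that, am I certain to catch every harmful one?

No, but I should recover over four in five pathogenic variants attributed to branchpoints, whereas SpliceAI 0.5 keeps roughly one in ten. The known escapees leave the branchpoint intact and create an AG between it and the acceptor. Screening for those is untested, so I'll count them in my data and then try flagging them.

The overlap step itself works. I'll run BPHunter before score filtering, retain hits even at SpliceAI zero, rank them by branchpoint features, and send whole-motif deletions and changes at 0 or −2 for RNA testing first.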